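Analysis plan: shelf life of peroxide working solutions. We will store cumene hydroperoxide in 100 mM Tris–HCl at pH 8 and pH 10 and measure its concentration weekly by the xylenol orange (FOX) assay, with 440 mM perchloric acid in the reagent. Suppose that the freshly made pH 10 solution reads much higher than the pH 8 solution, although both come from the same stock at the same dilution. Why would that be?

The assay itself responds about twice as strongly in this buffer at pH 10, despite the excess acid. Chloride from pH adjustment might bind iron and weaken the color, or final acidity might differ slightly, but neither explanation has been tested.

Before comparing concentrations, we will read fresh, equal dilutions in both buffers in triplicate, within the linear range and against their own blanks. A mismatch reveals unequal response without identifying its cause. Wherever we find one, our first attempt at correction will be a separate standard curve in each storage buffer.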